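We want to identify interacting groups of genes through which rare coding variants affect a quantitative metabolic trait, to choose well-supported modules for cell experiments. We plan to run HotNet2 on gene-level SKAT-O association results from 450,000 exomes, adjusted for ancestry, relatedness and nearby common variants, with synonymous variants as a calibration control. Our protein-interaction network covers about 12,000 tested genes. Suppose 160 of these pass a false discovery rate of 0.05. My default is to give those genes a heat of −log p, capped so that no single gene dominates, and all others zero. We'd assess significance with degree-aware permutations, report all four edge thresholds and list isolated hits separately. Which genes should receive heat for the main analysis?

For your default to work, the 160 genes must be credible, numerous enough to form groups, and the kind of genes you want your modules to contain. Your adjustments and synonymous control address credibility. The cap limits the influence of any one gene, and degree-aware permutations address clustering that arises merely because hits are well connected.

The less obvious matter is what a zero does. It is easy to picture diffusion recruiting cold neighbours into a module, but HotNet2 weights each outgoing edge by its source gene's initial heat and then finds strongly connected components. A gene with zero heat has no outgoing edges in that graph, so it cannot join a module at any of the four thresholds. Your modules will be subsets of the 160, and a real contributor that narrowly missed significance will be absent.

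That would be especially damaging if zeros also broke the paths between hits. However, diffusion is calculated on the whole network, so two hits can still be joined through a cold intermediate. With 160 hits, there is reasonable scope for several groups to form, although only the run will show whether they do.

Would heating every gene serve you better? It would make near misses eligible, but a null gene has an average −log₁₀ p of about 0.43, so the background would contribute roughly 5,000 units of heat. With an illustrative cap of ten, your hits would contribute at most 1,600. Much of that background is thinly spread, but about 120 null genes should reach p below 0.01, giving them heats of at least two, against about 3.2 for your weakest hits. Those lying near true hits could join their modules, and a significant permutation result would not tell you which members were passengers.

That trade could be worthwhile if you had few hits or mainly wanted to discover weakly associated genes. You are choosing well-supported groups for cell experiments, where association evidence for every member is worth some loss of completeness.

Give capped −log p heat to the 160 significant genes and zero to the rest, on the full network as planned, and describe the resulting modules as groups of associated genes that lie close together in that network.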